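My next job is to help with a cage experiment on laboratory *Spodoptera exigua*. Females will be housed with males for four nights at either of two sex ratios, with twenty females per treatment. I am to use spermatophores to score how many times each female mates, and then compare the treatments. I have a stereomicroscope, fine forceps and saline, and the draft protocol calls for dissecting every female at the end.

Before I accept the dissections, I should think about when they cause trouble. A spermatophore taken from a female has formed against her tissues and secretions, which makes it hard to say which sex supplied a protein or an enzyme activity. If I were asking whether seminal protein processing needs her continued presence, I would remove her five minutes into copulation and collect the spermatophore that the male completes outside her. In this species PBP4 is still cleaved in those, likely by a male protease, and I would compare them with virgin male accessory glands.

But my measurement is the number of matings per female. The spermatophores she carries are the record of those matings, and contact with her secretions creates no problem of attribution for a count. Separating pairs would disturb the very behavior I am scoring, and a spermatophore finished outside a female would be missing from her record. Dissection is the right method.

These are my steps.

1. I will set up the cages at the two sex ratios and leave the moths to mate undisturbed for all four nights.
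2. I will collect every female at the same endpoint, label her by cage and treatment, and freeze her.
3. I will thaw each one, open the abdomen in saline under the microscope and locate the bursa copulatrix, the pouch that receives spermatophores.
4. I will open the bursa and tease its contents apart, counting collapsed spermatophores as well as full ones and taking care not to count pieces of one twice.
5. I will record a count for each female, including zeros for those that carry none.
6. I will summarize the counts by cage and compare the two treatments.

The draft protocol fits the question, so I will book the microscope for the morning after the fourth night.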